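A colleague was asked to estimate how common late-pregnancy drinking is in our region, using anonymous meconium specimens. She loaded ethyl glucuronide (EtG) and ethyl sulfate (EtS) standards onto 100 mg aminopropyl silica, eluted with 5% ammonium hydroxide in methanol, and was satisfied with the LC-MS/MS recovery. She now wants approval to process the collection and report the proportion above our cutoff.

Change the elution before approving this. Her standards contained no meconium, so they could not show that methanolic ammonia also releases matrix interferences. These can push specimens across the cutoff and distort prevalence.

After loading, she should rinse with methanol and dry under vacuum for 3 minutes. She should then apply these fresh solutions, 1 mL each, in order:

- Ammonium hydroxide (25% stock) in **acetonitrile**, 5:95, delivers EtS while EtG and impurities remain behind. She keeps this.
- Methanol with **1% formic acid** clears impurities while EtG stays put. She discards this and a subsequent methanol rinse, then dries for another 3 minutes.
- Methanol with **3% formic acid** delivers EtG into a second vial.

The vials must be evaporated separately under nitrogen at 50 °C to avoid forming ammonium formate, which suppresses ionization. The residues can then share 100 µL of 0.1% aqueous formic acid.

The improvement in cleanliness has not been quantified. Before counting positives, she should check each fraction from spiked meconium, weaken the acid wash if it contains EtG, and calibrate in blank meconium.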